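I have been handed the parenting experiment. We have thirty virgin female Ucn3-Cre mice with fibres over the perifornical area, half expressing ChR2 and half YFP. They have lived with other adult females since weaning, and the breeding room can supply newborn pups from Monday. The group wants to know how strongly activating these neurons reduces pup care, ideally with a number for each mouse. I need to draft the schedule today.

My instinct is to collect baselines, but a baseline here is also a parenting lesson. One unstimulated encounter can establish care that stimulation no longer overrides. So I will habituate to the room and tether without pups, skip retrieval screening, and stimulate from the first meeting.

Both groups get laser ON, OFF, ON, a day apart. Each home-cage test uses two pups aged one to four days, placed opposite the nest, and ends five minutes after first snout contact, or immediately upon a bite. I will keep non-retrievers, censoring their latencies.

My test is the group-by-session interaction. Monday may look unremarkable, because I expect the deficit mainly on Wednesday, as controls improve.

For each mouse, I will calculate d = OFF − second ON, then z = (d − mean control d) / pooled within-group SD of d, averaging z for fraction retrieved and fraction of time nesting with pups. Higher means more suppression. That score is unvalidated, so I will check it against latency changes, and compare groups during OFF for lingering suppression.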